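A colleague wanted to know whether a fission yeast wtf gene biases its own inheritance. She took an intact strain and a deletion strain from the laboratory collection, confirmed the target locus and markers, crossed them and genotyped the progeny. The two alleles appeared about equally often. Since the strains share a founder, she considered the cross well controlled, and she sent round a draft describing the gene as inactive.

Transmission of a wtf gene depends on every antidote in the cross, including those encoded elsewhere. Even in stocks with one founder, gene conversion during routine crossing can turn a paralog into a suppressor, which can hide drive entirely if both parents carry it. Her conclusion is therefore premature. She should fully sequence the closest paralogs, especially antidote-only ones, in both actual parents, using unique flanking primers, and look for tracts copied from the target. She should then delete any suspect in both parents, or use verified stocks, and compare the crosses.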